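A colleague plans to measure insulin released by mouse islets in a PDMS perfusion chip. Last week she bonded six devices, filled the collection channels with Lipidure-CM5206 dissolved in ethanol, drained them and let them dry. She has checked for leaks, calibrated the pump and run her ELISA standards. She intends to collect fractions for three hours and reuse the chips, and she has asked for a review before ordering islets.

The change that matters most is the coating solvent. PDMS treated with this phosphorylcholine (MPC) copolymer in pure ethanol can adsorb about as much protein as bare PDMS, so insulin lost to the walls could pass for weak secretion. Ethanol hardly swells the rubber and probably leaves a loose deposit. Chloroform swells it, which probably lets the chains enter and become trapped as it shrinks.

I recommend preparing the devices as follows.

1. Complete all plasma bonding first.
2. In a fume hood, dissolve the polymer at 0.5 wt% in 1:9 (v/v) absolute ethanol/chloroform. Multiply the solvent mass by 0.005/0.995, which gives about 71 mg for 1 mL ethanol plus 9 mL chloroform.
3. Fill and drain the channels with glass and PTFE equipment, because chloroform attacks polystyrene and acrylic. Try a brief contact on a spare chip and look for warping or delamination. Avoid surfaces where cells must attach.
4. Dry until the dimensions return and the mass is steady, as leftover chloroform harms cells. Overnight venting followed by vacuum is an unvalidated starting point.
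5. Sterilise, then rinse with buffer.

The evidence is limited to labelled albumin and one polymer grade, so she should check the coating. Perfuse matching bare, ethanol-coated and ethanol/chloroform-coated channels for three hours with 0.2 mg/mL FITC-BSA in medium, using 5 µL/min for a 1 mm by 200 µm cross-section. Rinse with water and take confocal images at fixed settings. Residual adsorption is (coated − background)/(untreated − background), and only the chloroform recipe is expected to fall clearly below one.

The blocking can withstand several rounds of ethanol washing and heat sterilisation, but she should retest after her own cleaning routine. Finally, she should measure outlet recovery of insulin at the concentration she expects from the islets.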